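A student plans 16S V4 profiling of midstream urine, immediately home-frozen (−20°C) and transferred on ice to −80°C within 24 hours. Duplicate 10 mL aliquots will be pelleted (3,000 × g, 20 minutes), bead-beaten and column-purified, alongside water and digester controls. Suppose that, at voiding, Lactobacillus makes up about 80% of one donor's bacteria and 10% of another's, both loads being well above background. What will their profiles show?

A 16S profile reports each taxon's share of the amplified gene copies, so it follows the original community provided that cells neither multiply nor lose DNA very unevenly. Centrifugation collects the bacteria, bead-beating opens tough Gram-positive cells such as Lactobacillus, and V4 identifies this genus well. With loads well above background, reagent contaminants contribute few reads.

A day in a domestic freezer would matter only if it allowed substantial growth or selective DNA loss. The urine cools quickly and freezes within roughly a few hours, growth stops at −20°C, and DNA degradation over 24 hours is negligible. Erasing the gap between 80% and 10% would take a 36-fold shift in the ratio of Lactobacillus to other bacteria in one sample relative to the other, far beyond what this shared handling could cause.

The first donor's profile will therefore be dominated by Lactobacillus, at roughly 80%, while the second will show roughly 10%, with other taxa predominating. Gene copy number and amplification biases will shift the exact percentages somewhat, but duplicates should agree closely.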